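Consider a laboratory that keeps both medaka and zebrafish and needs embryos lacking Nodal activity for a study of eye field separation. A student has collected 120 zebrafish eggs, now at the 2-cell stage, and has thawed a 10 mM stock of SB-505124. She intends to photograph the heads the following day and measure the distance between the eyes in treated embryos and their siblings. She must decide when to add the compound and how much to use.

Most workers would add 50 µM at the 4-cell stage, so that the block is in place before Nodal acts. Here that is the correct choice.

Early addition becomes a problem when the protocol is carried over to medaka, which have been reported to disintegrate if exposed before the blastula stage. That species is given just 7.5 µM once it is a blastula. The eggs in this dish are zebrafish, which tolerate treatment during cleavage and go on to resemble Nodal mutants. There is no reason to delay or to lower the dose.

The student should therefore prepare the solution at once. Stock volume equals final volume multiplied by final concentration and divided by stock concentration, which gives 5 µL of stock per millilitre. She transfers the embryos into it at four cells, gives siblings an equal amount of solvent, and raises both groups at 28 °C. The next day she confirms the expected cyclopia and somite loss against the controls and measures eye spacing as planned.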